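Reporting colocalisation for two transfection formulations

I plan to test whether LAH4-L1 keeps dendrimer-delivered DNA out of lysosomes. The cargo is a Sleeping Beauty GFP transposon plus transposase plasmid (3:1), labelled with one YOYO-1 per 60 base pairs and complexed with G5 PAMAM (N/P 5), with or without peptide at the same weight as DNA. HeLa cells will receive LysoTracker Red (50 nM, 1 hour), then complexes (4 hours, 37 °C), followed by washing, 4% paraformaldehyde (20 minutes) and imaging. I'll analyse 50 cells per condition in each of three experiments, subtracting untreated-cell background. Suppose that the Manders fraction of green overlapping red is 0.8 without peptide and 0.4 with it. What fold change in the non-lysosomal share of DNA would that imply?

Your Manders coefficient is the fraction of green intensity in red-positive pixels, so the share you want is its complement, 0.2 without peptide and 0.6 with it. That holds as long as the two colours mean the same thing in both conditions.

One concern is that expressed GFP shares the YOYO-1 channel and could pass for escaped DNA. To explain this shift alone, it would have to supply half of all the green signal in the peptide wells. You are fixing four hours after adding complexes, which leaves little time for uptake, nuclear entry, expression and chromophore maturation. A few cells might have a trace of GFP, but it is very unlikely to rival bright YOYO-1 puncta.

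Another is that LysoTracker depends on acidity, so a histidine-rich peptide could reduce overlap by dimming the red signal. Roughly, though, each microgram of DNA comes with 1.5 nmol of peptide histidine against about 15 nmol of dendrimer tertiary amines already present in both conditions, so the extra buffering is small. Dye loss during incubation and fixation is also shared, and an overlap of 0.8 would show that usable staining survives. Membrane leakage caused by the peptide could dim some vesicles, so check that red puncta remain comparable at the same threshold, but it would have to hide half of the lysosomal DNA signal without releasing it to account for your result.

Your numbers imply a threefold increase in the non-lysosomal share, from 20% to 60%, alongside a halving of the lysosomal share. Report it as labelled DNA outside LysoTracker-positive compartments, since that includes DNA in non-acidic vesicles or on the cell surface as well as any free in the cytosol.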